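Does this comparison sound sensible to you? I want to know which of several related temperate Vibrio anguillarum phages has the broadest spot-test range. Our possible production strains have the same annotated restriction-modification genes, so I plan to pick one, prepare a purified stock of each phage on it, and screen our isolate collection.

Use two production strains for every phage. Switching host can broaden the spot range severalfold, and even sequence-identical, CsCl-purified stocks from hosts with matching annotations can differ. What separates them, then? My best guess is a non-genetic feature acquired from the host. Match the titres, spot each stock on triplicate lawns, and include dilutions, since a concentrated zone alone doesn't demonstrate infection. Keep a separate range for each phage and host combination, and choose the broadest only after both sets are scored.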